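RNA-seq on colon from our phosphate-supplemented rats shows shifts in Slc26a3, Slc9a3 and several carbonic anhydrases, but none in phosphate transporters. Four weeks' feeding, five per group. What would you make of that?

My best bet is that the colon is responding to the salt, fluid or acid-base load from the supplement. Slc26a3 (DRA) and Slc9a3 (NHE3) together absorb sodium chloride, and carbonic anhydrases supply the bicarbonate and protons they exchange, so this is a coherent set. Unchanged phosphate transporters are unsurprising, since regulated uptake in rats is mainly in the duodenum and jejunum, and passive absorption needs no transcriptional change.

I'd consider three explanations, in this order.

1. The supplement changed the luminal contents or acid load. Unabsorbed phosphate holds water and buffers pH, while its counter-ion adds sodium or potassium. NaH2PO4 and KH2PO4 also add acid, which a sodium chloride control doesn't reproduce. Compare the diet sheets and each diet's pH in a water slurry, then measure faecal water and pH, plus urine pH, electrolytes and blood bicarbonate. Shifts in Scnn1g, Sgk1 and Atp12a would suggest an aldosterone or potassium response.
2. The sampling differed. These genes vary strongly along the colon and are enriched in mature surface cells. Check regional markers such as Hoxb13, surface markers such as Krt20, and muscle markers such as Acta2. If these track your hits, suspect dissection or cell composition.
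3. The mucosa is irritated. Slc26a3 and carbonic anhydrases often fall with inflammation, so if yours went down, look at Lcn2, S100a8 and histology.

Start with the data you have. Plot each rat's counts, confirm that the hits survive false discovery correction and aren't driven by one animal or cage, and inspect the counts and confidence intervals for Slc34a2, Slc20a1 and Slc20a2. With five per group, you could easily miss a modest change in a weakly expressed gene.

Next time, match cations between diets, or add a group given the same cation load without phosphate. Match diet pH too, by blending monobasic and dibasic salts. Acidity's effects on the gut vary between labs and are unproven for this signature, so if your diet was acidic, run it alongside to check. Take proximal and distal colon separately, along with jejunum and kidney. Higher urinary phosphate and lower renal NaPi-IIa protein would confirm that the diet worked. If the signature persists with cations and pH matched, test DRA and NHE3 protein and function. For now, I'd name the salt and report altered expression of colonic electrolyte transport genes on that diet, leaving phosphate absorption an open question.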